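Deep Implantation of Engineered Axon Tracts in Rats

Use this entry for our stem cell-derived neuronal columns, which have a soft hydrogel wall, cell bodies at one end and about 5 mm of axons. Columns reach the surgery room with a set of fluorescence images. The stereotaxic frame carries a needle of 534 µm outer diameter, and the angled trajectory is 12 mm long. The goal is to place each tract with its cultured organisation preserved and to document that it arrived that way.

The essential precaution is to keep the tip closed until it reaches depth. Brain can enter even a 420 µm bore and compact the graft before release. Loading flush with the tip merely traps the graft between tissue and plunger.

1. Cut about 20 mm of polyurethane tubing, 559 µm inside and 686 µm outside. This leaves a handle above the skull. Keep bare shaft above it so it can slide upward.
2. Close one end with an electric bag sealer to exclude tissue, and trim the seal to 0.5 mm.
3. Cut through the seal three times, parallel to the tubing, to vent air and provide places to tear.
4. Try sheaths in a gel phantom. Adjust them until they stay shut going in but open with gentle traction.
5. Load the graft with its deep end toward the tip, since this sets its final orientation. Add a sterile sheath.
6. Open the dura, advance to full depth and fix the needle rigidly so that pulling cannot shift it.
7. Draw the sheath up with forceps. The needle pierces the seal, clearing the exit.
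8. Hold the plunger on its own stationary arm and remove needle and sheath together. This uncovers the graft without pushing it.
9. Euthanise a few animals immediately to distinguish surgical damage from degeneration. Cut slabs about 2 mm thick around the whole track, because thin sections can tear out the core.
10. Immunolabel for about a week per antibody step, clear, and image by confocal or multiphoton microscopy. Look for separate cell body and axon zones and axons spanning the lumen, as in the original images. An undamaged wall can hide collapsed contents.

The sheath widens the track by about 150 µm, adding roughly 65% in cross-section. Its support is limited and qualitative, so repeat the validation whenever dimensions or materials change. Even with good delivery, allow for about half the grafts lacking full-length axons after a month.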